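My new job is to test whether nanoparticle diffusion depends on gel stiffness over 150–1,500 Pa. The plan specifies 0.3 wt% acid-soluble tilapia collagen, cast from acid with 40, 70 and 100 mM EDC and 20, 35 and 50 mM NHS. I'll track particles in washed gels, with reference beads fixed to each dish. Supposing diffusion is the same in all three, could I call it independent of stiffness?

Stage drift is the obvious worry, but the fixed beads let me subtract it.

I notice, though, that I would be varying a recipe and assuming the mechanics followed. A null result says little if the intended variable hardly moved. My NHS:EDC ratio works out to 0.5, where this collagen responds nonlinearly to dose for reasons not understood. Three well-spaced recipes might cover only a small part of the range, and I would claim independence over stiffnesses I never tested.

So I'll reset the ratio to 0.1, which gives a steady climb followed by a plateau. I'll use 22, 50 and 100 mM EDC with 2.2, 5 and 10 mM NHS, equal salt and no neutralizing buffer. I won't stretch down to 10 mM EDC, since that gel would be unstable. Before tracking anything, I'll put sister gels on the rheometer and confirm that they run from about 150 to 1,500 Pa.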